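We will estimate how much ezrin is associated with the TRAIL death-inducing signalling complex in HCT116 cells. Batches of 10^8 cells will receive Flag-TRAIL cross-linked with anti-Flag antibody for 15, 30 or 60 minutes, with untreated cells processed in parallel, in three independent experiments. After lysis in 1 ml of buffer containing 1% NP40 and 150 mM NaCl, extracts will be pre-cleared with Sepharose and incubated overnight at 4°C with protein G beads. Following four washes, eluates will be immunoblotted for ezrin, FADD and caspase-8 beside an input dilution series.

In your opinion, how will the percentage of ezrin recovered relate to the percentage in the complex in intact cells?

The recovered percentage equals the cellular percentage only if bound ezrin survives isolation and free ezrin stays out of the eluate.

The beads and antibody also offer surfaces for adsorption. Ezrin is abundant, and 10^8 cells in 1 ml make a very concentrated extract in which actin-associated proteins can aggregate overnight. Plain Sepharose pre-clearing will not remove everything that binds protein G or IgG. With roughly a million ezrin molecules per cell and thousands of engaged receptors, true association might be only 0.1–1% or less, so even 0.1% carry-over matters. Untreated cells reveal bead binding but lack the antibody and cross-linked ligand, so they may understate background.

Lysis and washing work in the opposite direction. NP40 disperses the PIP2-containing membrane that helps keep ezrin open, dephosphorylation favours its closure, and cytoskeleton-bound complexes may be discarded with the pellet. Even a complex with a one-hour half-life would scarcely survive overnight and four washes without rebinding. Good FADD and caspase-8 recovery would not establish retention of a peripheral partner, and the input series calibrates only the blot.

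The recovered percentage will therefore not reliably measure association in intact cells. The likeliest result is a small ezrin band, also present in untreated samples, that is largely background, while any real association is under-recovered. The net error cannot be assigned without testing. Useful controls are beads with irrelevant IgG, ligand and antibody added after lysis, and DR4/DR5-deficient cells. Blotting the pellet and comparing a short capture with and without prior in-cell cross-linking would assess losses. Only a reproducible, receptor-dependent excess should be reported, as a probable lower bound.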